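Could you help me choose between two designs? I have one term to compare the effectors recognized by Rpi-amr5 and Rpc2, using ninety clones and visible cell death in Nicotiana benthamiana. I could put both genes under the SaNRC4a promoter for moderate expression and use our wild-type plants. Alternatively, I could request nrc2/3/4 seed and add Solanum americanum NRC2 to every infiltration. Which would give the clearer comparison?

Request the seed. Both sensors activate N. benthamiana's own NRC helpers without an effector, and both still kill under the SaNRC4a promoter. Your first design would make them appear to recognize all ninety clones.

When the knockouts are ready, co-deliver one sensor, 35S-driven S. americanum NRC2 and one effector at an OD600 of 0.2. Put each sensor with the helper but no effector on the same leaves. On day three, expect healthy controls and clear effector-dependent death. The trouble with the resident helpers is probably a mismatch with the sensors, though the donor NRC2 may just be less sensitive or less abundant.

Repeat your hits with an unrelated sensor and the same helper to check specificity.

This screen may miss some recognition, so a blank spot cannot establish a difference between the alleles. Order the susceptible S. americanum accession SP2271 as well. Co-express each sensor with your candidates there at an OD600 of 0.5, include Rpc2 with PcE99 as a positive control, and score on day five before writing up the comparison.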